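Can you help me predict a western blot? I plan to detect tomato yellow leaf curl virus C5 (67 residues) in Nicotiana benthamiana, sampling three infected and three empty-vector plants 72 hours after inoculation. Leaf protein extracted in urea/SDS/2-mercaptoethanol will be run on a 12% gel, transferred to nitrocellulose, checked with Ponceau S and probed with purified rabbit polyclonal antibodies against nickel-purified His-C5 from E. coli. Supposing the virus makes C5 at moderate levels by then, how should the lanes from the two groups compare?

Expect a band of roughly 7 to 8 kDa in the three infected lanes, varying somewhat between plants, and none at that position in the empty-vector lanes. Ponceau staining should look similar throughout.

Only infected plants make C5, and polyclonal antibodies should recognize a moderate amount of it after denaturation. Any cross-reacting plant proteins should generally appear in both groups. Its small size means C5 will run at or near the dye front of a 12% glycine gel, which makes sizing imprecise but still allows a presence-or-absence comparison. Keep the front on the gel and transfer briefly onto 0.2-µm nitrocellulose to retain it.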